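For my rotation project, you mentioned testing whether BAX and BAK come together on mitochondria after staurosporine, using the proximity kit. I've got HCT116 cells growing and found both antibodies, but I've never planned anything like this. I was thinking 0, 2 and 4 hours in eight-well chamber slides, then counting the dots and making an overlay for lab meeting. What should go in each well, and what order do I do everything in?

Start with one pilot slide, using a caspase inhibitor to keep dying cells attached. It still allows BAX and BAK to activate. Check that your antibodies work for immunofluorescence and come from different species matching the kit's probes.

Give wells 1 to 3 both antibodies, with 0, 2 and 4 hours of staurosporine, for counting. Repeat those in wells 4 to 6 with MitoTracker, for the overlay. Keep the two jobs separate because MitoTracker Red CM-H2XRos at 500 nM can lower dot counts, and gentler loading may too. Treat wells 7 and 8 for 4 hours, but give one only anti-BAX and the other only anti-BAK. Borrow BAX/BAK knockout cells for a later run, as they are the best specificity control.

1. Seed about 20,000 cells per well on a poly-lysine coated slide two days ahead. Use a spare slide to find antibody dilutions by ordinary staining.
2. Load only wells 4 to 6 with 100 nM MitoTracker for 30 minutes and wash, before treatment collapses the membrane potential it needs. Choose Red CMXRos for a green kit or Deep Red for a red kit.
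3. Add 20 µM Q-VD-OPh to every well. Start 1 µM staurosporine four and two hours before fixation so everything finishes together, giving the zero wells matching DMSO.
4. Fix in warm 4% paraformaldehyde for 15 minutes and wash gently. You can pause here for a few days in cold PBS.
5. Permeabilise with 0.2% CHAPS for 10 minutes, since Triton can alter BAX conformation. Apply kit blocking solution for an hour, then primaries overnight at 4°C.
6. Remove the chambers and outline the wells with a hydrophobic pen. In a humid box at 37°C, apply probes for 60 minutes, ligation mix for 30 and amplification mix for 100, washing as the kit directs. Add enzymes just before use and never let wells dry.
7. Do the final washes, mount with DAPI and take confocal stacks at identical settings, covering about 50 cells per well.

Count wells 1 to 3, using 7 and 8 to set the threshold. Plot dots for individual cells, because they enter apoptosis at different times. If few respond, add a 6 hour point. For the overlay, show a single plane from wells 4 to 6 with green dots and magenta mitochondria.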